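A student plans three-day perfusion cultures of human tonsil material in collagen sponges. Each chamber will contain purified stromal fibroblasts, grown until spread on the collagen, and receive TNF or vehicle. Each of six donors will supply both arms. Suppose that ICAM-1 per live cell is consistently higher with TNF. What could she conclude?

Model answer: Donor variation is the obvious concern, but every donor provides a matched control.

The design also measures only cells that remain after days of flow, which can mislead when the population is free to leave. Intact tonsil in sponges loses lymphocytes, probably through weak anchorage, and loses viability. That is why it is embedded in 0.5% agarose, which still allows some CAR T cells to enter and kill.

Such washout requires loosely held cells. These are purified fibroblasts, already bound to collagen through their integrins, and a collagen sponge is a standard support for them. She can keep the sponges, run the paired comparison as planned, and conclude that TNF raises ICAM-1 on tonsil fibroblasts under these conditions.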